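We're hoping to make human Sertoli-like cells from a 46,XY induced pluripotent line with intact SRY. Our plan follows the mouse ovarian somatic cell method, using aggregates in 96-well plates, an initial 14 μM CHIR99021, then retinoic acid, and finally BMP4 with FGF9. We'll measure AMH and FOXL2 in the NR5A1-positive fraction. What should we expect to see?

You are counting on the genotype to settle a decision that the medium also has a say in. When cells are driven hard along a pathway early on, they may retain its influence later, enough to override their own inclination. XY mouse cells come out of this method with high Foxl2 and little Amh. Residual effects of WNT activation by CHIR99021 are a suggested explanation. So if you get NR5A1-positive cells, I suspect they'll lean ovarian, and you could wrongly blame your line.

In mouse, inhibiting WNT is sufficient. IWR1 goes in at 20 μM on day 4, BMP4 stays at 20 ng/mL and FGF9 at 2 ng/mL, preferably with 10% KnockOut Serum Replacement, and functional Sertoli-like cells form by about day 8. BMP's ovarian role in the embryo is therefore no reason to remove it.

None of this is established in human cells. Split your aggregates at the final medium change, give half 20 μM IWR1, and sample on day 8 and at later times. Higher AMH and lower FOXL2 in the treated half would indicate that the switch carries over.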